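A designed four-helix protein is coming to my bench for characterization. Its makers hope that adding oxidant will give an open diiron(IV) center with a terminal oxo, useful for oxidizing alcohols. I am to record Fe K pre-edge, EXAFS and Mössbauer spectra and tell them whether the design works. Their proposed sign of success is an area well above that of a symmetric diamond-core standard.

What else could pass their test? A core that stays closed but is asymmetric and carries a terminal hydroxide could. For methane monooxygenase, one computed high-spin model of that kind gives roughly quadruple the symmetric area, as open cores do. I can't assume that ratio for our ligands or spin state, so I need our own numbers.

My main job is therefore to build that rival inside the helix bundle, together with symmetric closed and open versions, changing bridges and terminal protons. I'll put every TD-DFT area on one scale using known complexes, with no less than 10% uncertainty.

If closed and open versions both survive, I'll compare their iron separations with EXAFS, remembering that a good model can be 0.2 Å off. I'll also simulate Mössbauer spectra from both predicted isomer shifts and the measured splitting. A lone narrow doublet would weigh against the asymmetric closed version, though its position must fit whichever model I prefer.

I'll tell the designers their open core is supported only if it gives the best fit across all three measurements.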